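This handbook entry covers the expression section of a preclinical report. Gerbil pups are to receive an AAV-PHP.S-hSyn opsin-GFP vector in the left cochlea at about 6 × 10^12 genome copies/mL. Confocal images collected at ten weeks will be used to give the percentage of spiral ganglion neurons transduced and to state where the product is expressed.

1. Image the organ of Corti in every turn. Ganglion images alone miss inner hair cells, most of which express at least one vector of this design after neonatal injection in gerbils.
2. Stain about three treated ears for GFP, calretinin and parvalbumin to identify the expressing cells. Add an untreated animal's ear, because the right ear may receive virus.
3. Record labelled and total inner hair cells, since missing cells can make a row seem negative.
4. Write "inner hair cells spared" only for a complete, unlabelled row beside labelled neurons. If the row is labelled, list both cell types.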